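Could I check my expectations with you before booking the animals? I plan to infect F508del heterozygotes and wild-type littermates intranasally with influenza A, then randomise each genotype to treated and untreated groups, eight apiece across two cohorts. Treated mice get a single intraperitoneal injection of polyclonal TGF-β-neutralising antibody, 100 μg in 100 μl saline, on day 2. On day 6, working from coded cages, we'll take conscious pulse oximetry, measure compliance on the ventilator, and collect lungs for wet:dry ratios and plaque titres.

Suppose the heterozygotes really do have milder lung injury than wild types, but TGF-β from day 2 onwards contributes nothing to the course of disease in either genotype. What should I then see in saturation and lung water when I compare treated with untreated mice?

If we cross out TGF-β from day 2 onwards, neutralising it has no route to the outcome. We are left asking what else the treated mice receive that the untreated mice do not.

First, there is foreign IgG, which can dampen inflammation through Fc-dependent effects. But 100 μg is roughly 4–5 mg/kg, hundreds of times below the 1–2 g/kg used for immunoglobulin immunomodulation. With a low-endotoxin preparation, we would not expect it to shift influenza lung injury appreciably.

Second, there is the injection itself. Brief handling and 100 μl of saline are small disturbances, and that fluid will have been redistributed and excreted long before we weigh the lungs four days later.

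So we should see essentially the same saturation and wet:dry ratios in treated and untreated mice within each genotype, apart from sampling scatter. Heterozygotes should keep their higher saturation and lower lung water in both arms, with a similar gap from wild types. On our plot, that gives two roughly flat, parallel lines: a genotype effect, with no treatment effect or interaction. Any protection that TGF-β established before day 2 would remain, so this result would leave an earlier role open.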